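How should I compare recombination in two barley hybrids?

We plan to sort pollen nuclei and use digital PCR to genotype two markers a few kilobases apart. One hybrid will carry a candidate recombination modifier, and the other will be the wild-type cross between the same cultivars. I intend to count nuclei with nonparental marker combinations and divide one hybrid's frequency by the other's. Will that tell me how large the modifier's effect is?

Add a mixture of pollen from the two parent cultivars to every run, and sort and type it exactly like the hybrids. It contains no true recombinants, so its recombinant calls measure your background.

In rice pollen typed across short intervals, false recombinants can be as common as real ones, and their frequency shifts between experiments. Labs differ in what they see, so take this design as your starting point for barley and check the background yourself. Aim for about 10,000 genotyped nuclei each from the mixture and the wild-type hybrid, pooling runs as needed.

For each sample, divide recombinant calls by genotyped nuclei. Then calculate:

Fold change = (modifier hybrid − mixture)/(wild-type hybrid − mixture).

Suppose the frequencies were 8, 4 and 2 per thousand for the modifier hybrid, wild type and mixture. Your simple ratio would give twofold, whereas the corrected value is (8 − 2)/(4 − 2), or threefold. Shared background pulls the ratio toward one.

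If the mixture comes close to the wild type, type more nuclei first. Then report the corrected ratio with all three frequencies.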